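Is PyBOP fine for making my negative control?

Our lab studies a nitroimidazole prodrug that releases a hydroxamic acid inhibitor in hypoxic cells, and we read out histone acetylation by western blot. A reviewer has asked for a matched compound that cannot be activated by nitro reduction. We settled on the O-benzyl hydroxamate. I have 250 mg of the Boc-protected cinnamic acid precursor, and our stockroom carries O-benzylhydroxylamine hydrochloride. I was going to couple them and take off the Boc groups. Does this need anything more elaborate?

No, the ordinary coupling is the right choice. The troublesome reagent in this area is the hydroxylamine bearing 1-methyl-2-nitroimidazol-5-ylmethyl. It is unstable, which is why prodrugs with that mask are made by forming the protected hydroxamic acid and then alkylating it. Your control carries plain benzyl, and O-benzylhydroxylamine hydrochloride keeps well on the shelf. You get guaranteed oxygen attachment without having to handle sodium hydride in DMF.

Here is how I would run it, trying a small portion first because the amounts may need adjusting for your acid.

1. Dissolve the precursor in dry THF under nitrogen. Add triethylamine (3 equivalents) and PyBOP (1.1 equivalents), and give it about ten minutes. One equivalent of that base is there to neutralize your salt.

2. Add O-benzylhydroxylamine hydrochloride (1.2 equivalents) and leave it stirring at room temperature. Check by TLC or LC-MS after a few hours, and let it go overnight if acid remains.

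3. Evaporate the THF, take up the residue in ethyl acetate, and wash with bicarbonate solution and then brine. Dry it and run a column. Something like 60–90% is normal.

4. Treat the product with trifluoroacetic acid and triisopropylsilane in dichloromethane for roughly an hour at room temperature. The Boc groups come off while the O-benzyl group stays on. Finish with preparative reversed-phase HPLC.

5. Look for a mass 90 Da above that of the free inhibitor, along with the benzylic methylene in the proton and carbon spectra. The compound should not give the strong ferric chloride color of a free hydroxamic acid.

6. Run an analytical HPLC trace against authentic inhibitor. Any contamination could raise acetylation on your blot and make an inert control appear active.

Then test it beside the prodrug at matching concentrations under both oxygen conditions.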